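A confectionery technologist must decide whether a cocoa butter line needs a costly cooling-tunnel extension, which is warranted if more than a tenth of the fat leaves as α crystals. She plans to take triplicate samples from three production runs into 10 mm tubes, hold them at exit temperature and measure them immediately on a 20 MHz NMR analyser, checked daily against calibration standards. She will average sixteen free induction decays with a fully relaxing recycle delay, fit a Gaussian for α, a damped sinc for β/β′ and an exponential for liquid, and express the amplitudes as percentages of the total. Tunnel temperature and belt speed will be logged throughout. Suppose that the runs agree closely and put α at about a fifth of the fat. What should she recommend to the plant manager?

Let's start with what the analyser senses. The decay reflects magnetic coupling between neighbouring protons and how much molecular motion averages it away. Rigid chains lose signal quickly, liquid loses it slowly, and the partly rotating chains of α crystals give a smooth, roughly Gaussian fall. We are therefore measuring mobility and inferring crystal form from curve shape.

Several worries can be set aside. Samples could melt or transform after collection, but immediate measurement at exit temperature limits that, and losing α would hardly explain a high result. Full relaxation prevents us from undercounting slowly recovering crystals, while daily calibration covers drift. None of this, however, tests whether the Gaussian belongs to α.

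So imagine we load cocoa butter containing only β or β′ crystals and liquid. Would the Gaussian amplitude be zero? Quite possibly not. Those crystals still have mobile chain ends, disordered surfaces and imperfect packing around their kinked oleic chains. A single damped sinc only approximates their decay, and the fit can use the Gaussian to absorb whatever is left over. The receiver's dead time makes this worse, because we must extrapolate overlapping components back to time zero. A sizeable apparent α fraction could result, and it would repeat nicely across all three runs. If that background were just ten percentage points, her apparent fifth could sit right at the decision threshold.

She should recommend holding the purchase until the assignment has been checked, because the risk is paying to remove crystals that are largely absent. I would first run well-tempered, aged butter from the same supply through the identical fit at exit temperature, to see how much supposed α it reports. I would then examine fresh exit samples by temperature-controlled X-ray diffraction, estimating α from its reflection near 4.15 ångströms with allowance for β′ overlap. The extension is warranted if that supports more than a tenth. I am confident the present number cannot settle the decision, although real α may be there.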